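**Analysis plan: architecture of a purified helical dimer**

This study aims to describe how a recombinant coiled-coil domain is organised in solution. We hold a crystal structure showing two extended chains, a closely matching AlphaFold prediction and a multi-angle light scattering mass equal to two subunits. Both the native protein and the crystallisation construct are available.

**Rationale.** These observations leave shape untested. Prediction and crystallisation can favour the same alternative packing, and a compact pair of hairpins also has dimeric mass.

**Samples.** We will determine both constructs' masses across a tenfold dilution series, then record size-exclusion-coupled small-angle X-ray scattering under conditions dominated by one species.

**Primary outcomes.** Length will be the maximum dimension of the distance distribution. Cross-sectional radius will be Rc = √(−2 × slope), from the linear part of ln[qI(q)] against q², where I is intensity, q is the scattering vector magnitude and qRc stays below about 1.3.

**Decision rule.** Approximately 1.5 Å of length per residue of one chain, with Rc of 8–9 Å, will support extended helices. Half that length, with Rc of 10–14 Å, will prompt explicit modelling of a folded-back, four-helix dimer. An accepted model must include all residues, match mass and dimensions, and fit the entire curve without systematic residuals.

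**Limits.** The radius ranges are empirical and cannot establish register. If scattering is uninterpretable, we will report the solution architecture as unresolved.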